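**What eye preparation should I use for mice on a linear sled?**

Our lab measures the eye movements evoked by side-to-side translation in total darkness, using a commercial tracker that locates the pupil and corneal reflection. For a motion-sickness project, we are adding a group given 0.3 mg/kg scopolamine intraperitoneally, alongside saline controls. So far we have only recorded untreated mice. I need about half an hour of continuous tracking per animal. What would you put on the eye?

Most people would reach for pilocarpine, which normally does the job. In your new group, however, its muscarinic target will be blocked by scopolamine, and the pupil is likely to remain oversized. Carbachol relies on that target too.

Pair pilocarpine with Combigan (brimonidine 0.2%/timolol 0.5%). Brimonidine turns down the sympathetic input that widens the pupil, a route scopolamine leaves available. **Controls and baselines must get both drops as well**, or you cannot attribute a difference to the injection.

For a first attempt, give 1–2 μL of Combigan with the injection and follow after five minutes with 1–2 μL of 1–2% pilocarpine. Wick after each application and start the sled roughly 15 minutes later. Tune this unproven schedule in scopolamine-treated mice in darkness, keeping the minimum effective dose. Run all groups at matching times within 90 minutes of injection.

Support for the pairing is anecdotal, so check pupil size yourself and adjust the calibration for it. Sedation and cardiac slowing are possible. Keep track of alertness and body temperature, and see whether saline mice respond less with both drops than with pilocarpine only.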